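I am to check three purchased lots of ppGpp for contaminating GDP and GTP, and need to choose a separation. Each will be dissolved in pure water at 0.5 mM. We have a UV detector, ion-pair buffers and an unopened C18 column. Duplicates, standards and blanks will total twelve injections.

A heavily phosphorylated analyte on a reusable column makes me think about buildup. Material left by earlier samples can grip such a molecule and distort its peak. With bacterial extracts, ppGpp can split on C18 after 30–50 injections, probably through accumulated divalent metals. Here that would make a good lot look impure.

But buildup needs a history, and this column has none. Twelve injections of clean solutions fall well short of that exposure. Routine washing with 50 mM EDTA at pH 8.0 belongs to long runs of extracts, and a separate anion-exchange run addresses weak signals against an extract background, which I won't have.

I'll use ordinary ion-pair C18. I'll equilibrate until retention is steady, run a blank and the GDP and GTP standards, inject each lot twice, and quantify the contaminants against those standards. The usual solvent wash will finish the job.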